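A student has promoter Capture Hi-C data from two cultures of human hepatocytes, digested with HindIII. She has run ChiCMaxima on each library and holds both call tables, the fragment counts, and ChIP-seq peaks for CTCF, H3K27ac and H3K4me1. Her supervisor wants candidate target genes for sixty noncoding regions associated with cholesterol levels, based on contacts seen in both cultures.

**1. Should she nominate genes from the rows common to both tables?**

No, because she would lose many plausible targets. Each library samples ligation products sparsely, so one loop often peaks on different fragments in good replicates. Exact agreement runs from under 10% with ChiCMaxima to about half with GOTHiC. Switching callers for that reason would be unwise, since GOTHiC's calls can agree most yet overlap active chromatin least.

**2. How should she build the contact list?**

She should remove trans and bait-to-bait contacts, then smooth each bait's counts within 1.5 Mb by loess (span 0.05), separately for each culture. Next she finds maxima in sliding windows of about 20 covered fragments. Window size is the most influential calling setting, so she also tries 50, which gives fewer, better-supported calls but favors short distances. She keeps maxima whose smoothed signal exceeds the bait's geometric mean, exp(mean(ln count)), over covered fragments in the same 30 kb distance bin.

The essential step is to measure the distance from each call to the nearest call for that bait in the other culture. She chooses a tolerance from this distribution, starting at 20 kb, and keeps calls supported within it in both cultures. She reports exact and tolerant agreement with their denominators, then intersects the retained other ends with her sixty regions. The corresponding baits identify candidate genes.

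**3. How far can she trust those candidates?**

Results are mixed across labs, so she must check that the tolerance helps here. She overlays quantile-normalized, smoothed profiles to see whether unmatched calls sit on shared peaks. For each ChIP-seq mark and matching rule, she divides the fraction of called other ends overlapping peaks by that fraction among all mappable non-bait fragments. Enrichment supports accuracy only indirectly. She should also consult a joint CHiCAGO run at priority loci, and remember that 20 kb is too coarse to pinpoint an enhancer.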